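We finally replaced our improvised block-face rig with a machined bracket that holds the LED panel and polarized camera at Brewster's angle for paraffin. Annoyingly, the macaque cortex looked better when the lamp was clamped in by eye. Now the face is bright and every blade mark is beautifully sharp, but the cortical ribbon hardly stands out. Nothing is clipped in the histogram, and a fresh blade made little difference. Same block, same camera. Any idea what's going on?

The bracket probably aims the panel's mirror reflection straight into the lens. That shows off surface texture and likely swamps the light from the tissue, even without clipping. Your hand-clamped lamp probably missed that alignment by a useful amount.

Keep the camera fixed and the polarizer passing the reflection, then raise the panel a few degrees and aim it down at the block. There is no established offset, so compare several on the same face. Slot or shim the bracket where the ribbon is clearest without buried tissue showing through. Accept some blade marks, since moving far enough to erase them reveals deeper tissue. Gray and white matter can swap brightness, so recheck any intensity thresholds.

Also check that remounting hasn't turned the polarizer, and that the angle, about 57°, was machined from the surface normal.

Failing that, put polarizing film over the panel and cross the camera's filter against it, accepting more show-through.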